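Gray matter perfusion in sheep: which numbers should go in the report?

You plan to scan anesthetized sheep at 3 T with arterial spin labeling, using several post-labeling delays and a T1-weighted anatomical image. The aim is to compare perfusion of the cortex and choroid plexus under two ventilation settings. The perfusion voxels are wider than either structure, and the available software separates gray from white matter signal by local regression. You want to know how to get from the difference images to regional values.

A quick run of that software would count any signal in cerebrospinal fluid (CSF) spaces as tissue perfusion, because it has nowhere else to put it. In smoothed 3 T images of healthy human adults, adding a CSF term changes gray matter estimates by about 10% in cortex and 30% in the plexus, lowering them beside ventricles and sulci even at routine delays. Labeled water reaches CSF, and both it and arteries crossing the fluid likely contribute. The size of the shift in sheep is not established, so include the term and measure the shift yourself.

1. Segment gray matter, white matter and CSF, making sure that the plexus is labeled as gray matter. Bring all three fractions into the perfusion image space.
2. At each delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over a 5 × 5 in-plane kernel. ΔM is each voxel's difference signal, the p values are its fractions, and the m values are the unknown compartment signals.
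3. Keep the term at every delay, although it can add noise when labeling and delay are both 1.5 s or less. Use two tissues only where the whole kernel holds almost no CSF, since the third coefficient is unstable there.
4. Quantify perfusion from mGM as usual. Do not read mCSF as blood–CSF exchange, because it peaks much earlier than true CSF signal. Exchange needs a separate, long-echo acquisition.
5. Repeat the ventilation comparison without the term. The gap between fits will identify neither its cause nor the more accurate fit, and agreement will not exclude shared segmentation or arterial errors.

If the conclusion holds, report the three-compartment values. If it changes, keep the term, check the segmentation, match the blur of the tissue maps to the images, and report both fits.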